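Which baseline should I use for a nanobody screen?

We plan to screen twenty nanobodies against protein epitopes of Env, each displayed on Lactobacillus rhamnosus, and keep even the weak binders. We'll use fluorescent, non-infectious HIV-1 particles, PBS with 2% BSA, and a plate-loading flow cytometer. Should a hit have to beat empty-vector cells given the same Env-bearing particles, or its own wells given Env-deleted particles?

Best answer: Ask whether each blank contains the same background as your test well. One option changes the particle itself, and a blank with different ingredients can generate extra signal, burying any effect smaller than the excess. People assaying red-cell lysis run into this. Buffer alone can burst more cells than buffer containing protein, probably because protein coats and protects them, so a weakly lytic protein appears harmless.

Your counterpart to that buffer is the Env-deleted stock. If it sticks unaided, modest binders will score zero or below, and you'll throw out clones that you wanted.

It does stick to this species, and can do so more than the Env-bearing stock, probably through producer-cell glycoproteins meeting bacterial lectins. So call hits against empty-vector cells with Env-bearing particles. Also put 50 mM methyl-α-D-mannopyranoside in every binding well, which cuts Env-deleted binding around fivefold while preserving nanobody capture and makes those wells a useful specificity check. First confirm this on a known binder, with and without sugar. Keep the empty-vector wells regardless, since sugar doesn't remove their background and may raise it slightly.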